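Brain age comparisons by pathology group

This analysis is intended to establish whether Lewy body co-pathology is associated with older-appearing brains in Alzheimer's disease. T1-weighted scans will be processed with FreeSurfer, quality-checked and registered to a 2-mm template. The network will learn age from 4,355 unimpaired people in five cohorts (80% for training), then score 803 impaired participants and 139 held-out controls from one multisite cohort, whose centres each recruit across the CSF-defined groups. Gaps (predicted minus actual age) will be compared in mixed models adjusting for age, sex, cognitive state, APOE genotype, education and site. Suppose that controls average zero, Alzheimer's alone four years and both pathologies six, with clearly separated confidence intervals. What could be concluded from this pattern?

The comparison carrying your claim is the two-year difference between the Alzheimer's groups, so I would ask which errors could affect one more than the other.

A network trained across five cohorts may carry scanner or population offsets into the test cohort. However, all your comparison groups come from that one cohort, each centre recruits across groups, and site is in the model. Shared offsets should largely cancel, and controls averaging zero is reassuring. Poorer scans in impaired people could survive that adjustment, but after quality checks they would have to be systematically worse with co-pathology, at the same cognitive state, to create two years. That seems unlikely.

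Brain-age models also pull predictions towards the training mean, making gaps depend on age. With a rough bias of 0.2–0.3 years per year, producing your difference would take a group age imbalance of seven to ten years without adjustment. You already adjust for age, which removes the main effect, and older co-pathology participants would tend to have their gaps understated anyway.

Finally, people with both pathologies might have more tau or longer-standing disease within the same cognitive category. That could account for some of the difference, but it concerns why the association exists, and your stated aim is to establish whether it does.

You could conclude that Lewy body co-pathology is associated with older-appearing brains in Alzheimer's disease, by about two years beyond Alzheimer's alone and six beyond controls, after the listed adjustments. Report the direct contrast between the two disease groups with its confidence interval. The gap summarises structural change resembling ageing, so this pattern alone would not show that Lewy pathology causes the change, that the pathologies act synergistically, or that those brains are ageing faster over time.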